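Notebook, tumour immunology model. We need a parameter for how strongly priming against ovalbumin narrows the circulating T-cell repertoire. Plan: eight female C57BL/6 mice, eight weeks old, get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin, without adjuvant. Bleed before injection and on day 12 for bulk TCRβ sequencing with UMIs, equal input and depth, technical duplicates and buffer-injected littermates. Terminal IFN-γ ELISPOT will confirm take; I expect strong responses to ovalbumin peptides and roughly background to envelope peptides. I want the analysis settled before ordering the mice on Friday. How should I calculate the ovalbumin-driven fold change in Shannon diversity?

The arithmetic is manageable. Shannon entropy is already logarithmic, so I should exponentiate it to get an effective number of clonotypes. Using natural logs, each mouse's fold change is then exp(H on day 12 minus H before injection). The harder question is whether I can attribute that number to ovalbumin.

Uneven sampling could mimic narrowing, but equal input, duplicates and downsampling to a common UMI count deal with that. Bleeding, needle injury and twelve days of ageing could shift the repertoire too, but the buffer-injected littermates share all of those.

They do not receive the particles, though. These bring VSV-G, Gag and Pol proteins, along with material from the producer cells and possibly their serum, all foreign to a mouse. T cells expanding against any of them would lower diversity just as ovalbumin-specific clones do, and bulk TCRβ sequences will not tell me which is which. Omitting adjuvant does not make the preparation immunologically silent. Even if the envelope ELISPOT is at background as I expect, it covers only one of those antigens and one cytokine. A strong ovalbumin response confirms take without measuring its share of the clonal expansion. Ovalbumin may well dominate, but the model needs a magnitude, and any vector contribution would be built into it.

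On Friday I will therefore order eight additional matched females for a vector with the same backbone and no expressed antigen, prepared alongside the ovalbumin vector and dosed at equal p24. A GFP vector would introduce another foreign protein. I will calculate each mouse's entropy change, averaging its technical duplicates, subtract the mean change in the empty-vector group from the mean change in the ovalbumin group, and exponentiate the difference. The confidence interval will come from variation between mice, and a value below one will indicate narrowing. I am unsure how large the vector correction will be, but confident that this comparison estimates what adding ovalbumin does in this system.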